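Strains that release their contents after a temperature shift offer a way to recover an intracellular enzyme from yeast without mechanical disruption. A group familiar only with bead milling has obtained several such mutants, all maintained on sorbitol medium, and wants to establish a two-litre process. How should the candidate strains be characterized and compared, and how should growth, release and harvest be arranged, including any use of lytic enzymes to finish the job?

I would choose the strain that gives the most active, soluble enzyme per litre, then grow it with sorbitol, shift the temperature, concentrate the cells and release the enzyme by osmotic shock. Sorbitol often suppresses lysis in these mutants, so warming alone may release little.

1. Check each strain and its parent at 24°C and 37°C with 0, 0.5 and 1 M sorbitol. Record doubling time, final biomass and leakage before the shift, and freeze stocks at once because suppressors accumulate.

2. Compare release in triplicate 50 mL cultures at 0, 2, 4 and 6 hours after the shift, with and without shock. Assay pellet and supernatant against a bead-milled sample as 100%. Propidium iodide shows permeability but does not prove that protein has escaped. Check that the enzyme itself survives 37°C.

3. Grow the best strain at 24 to 25°C, pH 5 to 5.5 and above 30% dissolved oxygen, with the least sorbitol that prevents leakage. Confirm that each inoculum is still temperature sensitive.

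4. Shift to 37°C in mid to late exponential phase, with glucose remaining, because lysis usually requires growth. Start with three to four hours.

5. Pellet gently at about 2,000 g and resuspend rapidly in 100 to 200 mL of sorbitol-free buffer at pH 7.5 with protease inhibitors. Mix for 30 minutes, clarify cold at 15,000 g for 20 minutes, and assay the spent medium too.

6. If release is incomplete, treat the residual pellet with Zymolyase or lyticase, starting around 50 to 100 units per gram wet weight with 10 mM DTT, if tolerated, for 30 to 60 minutes at 30°C. Titrate the dose on each candidate beside its parent before scaling up, since a strain that lyses readily can still be hard to digest. Some remodel a defective wall, and others fortify a sound one against the pressure of retained glycerol. These enzyme preparations can contain proteases, so keep this extract separate until checked. Nuclease with magnesium reduces viscosity.

If a strain lyses despite sorbitol, recover the enzyme from the medium by ultrafiltration. For a heat-labile enzyme, use lytic digestion and shock without the shift, keeping bead milling as the fallback.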